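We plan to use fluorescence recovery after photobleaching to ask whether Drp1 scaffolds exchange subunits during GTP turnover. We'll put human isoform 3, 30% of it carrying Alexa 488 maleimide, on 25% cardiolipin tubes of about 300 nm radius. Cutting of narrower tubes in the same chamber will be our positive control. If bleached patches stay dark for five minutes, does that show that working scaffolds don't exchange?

Best answer: Your control and your measurement sample different molecules. Any active protein can satisfy the control, whereas only modified protein contributes to the curve. A modification that spoils function can therefore dictate the result without ever failing the control. The unlabeled 70% might cut and exchange normally while the conjugate sits in inactive deposits, and you would call a dynamic scaffold static.

This is plausible because Alexa 488 maleimide can leave Drp1 with virtually no lipid-stimulated hydrolysis. That may not hold in every lab, as results conflict, so find out using labeled protein only. At 37 °C, give 1 µM probe 1 mM GTP, with or without 25% cardiolipin liposomes at 100 µM lipid, and compare phosphate release with wild type. Discard a probe that lipid doesn't accelerate, or that washes off tubes after ten minutes' incubation.

Replacements need the same scrutiny: BODIPY-FL iodoacetamide may promote aggregation, and GFP weakens Drp1 at either terminus. If a C-terminal mEGFP fusion passes, start your bleaching experiments with equal parts fusion and unlabeled protein.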